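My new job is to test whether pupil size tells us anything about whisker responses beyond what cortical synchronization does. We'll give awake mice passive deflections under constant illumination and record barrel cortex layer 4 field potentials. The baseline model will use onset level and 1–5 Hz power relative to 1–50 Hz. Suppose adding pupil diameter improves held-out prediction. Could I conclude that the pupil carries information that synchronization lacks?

Changes in lighting would be the usual objection to pupil data, but ours is constant.

I'm less sure of the baseline. I would be claiming that one variable adds to another, while measuring the other by a recipe from a different preparation. If that recipe captures only part of its target, any correlated newcomer can take credit for the missing part.

The 1–5 Hz recipe comes from anesthesia, and it underperforms in awake barrel cortex, probably because waking states differ at higher frequencies as well. Pupil size tracks those states. It might merely restore information that was in the field potential all along, and I would mistake that for a separate influence. I can't tell without checking.

The narrow band understates what synchronization predicts, so I need to tune the baseline first. In each recording I'll reserve 30% of trials and run five-fold cross-validation on the others, trying several lower limits from 1 Hz and upper limits from 5 through at least 40 Hz. I expect a winner around 1–27 Hz. Then I'll add pupil diameter to that model, and claim extra information only if it still improves prediction on the reserved trials.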